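See the autophagy marker LC3 fall, and you might declare your recycling stimulant a dud. But autophagy destroys this marker as well as making it. In cells that already recycle briskly, a good drug can lower LC3 by accelerating its clearance.

Or count macrophages in an inflamed mouse abdomen, find the usual number, and declare migration normal. The cells can still be sluggish, with delayed departures possibly offsetting delayed arrivals. The first mistake, and perhaps the second, comes from forgetting that a level has an outflow.

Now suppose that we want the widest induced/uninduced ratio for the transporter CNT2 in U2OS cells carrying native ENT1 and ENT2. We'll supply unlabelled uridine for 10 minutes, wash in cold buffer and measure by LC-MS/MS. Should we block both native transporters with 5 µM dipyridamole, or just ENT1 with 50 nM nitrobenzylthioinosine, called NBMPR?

Notice that we're again judging inflow by a level while tampering with outflow. Restrict the outflow and the level can climb with no extra supply. Our LC3, or our macrophage, is uridine, including what the cells make themselves, and those native transporters are its way out. Close both, and the controls might fill up, disguising a useful cell line as a mediocre one.

I'd start with NBMPR. For CNT3 in HEK293 cells, it keeps uridine controls low, while dipyridamole roughly halves the ratio by doubling the signal and almost quadrupling the control. Trapping hasn't been demonstrated, and our cells may differ. So test both inhibitors and plain buffer, each with substrate-free blanks, and let the measured ratios decide. Do that for every substrate, because in HEK293 cells gemcitabine reverses the ranking of the two inhibitors.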